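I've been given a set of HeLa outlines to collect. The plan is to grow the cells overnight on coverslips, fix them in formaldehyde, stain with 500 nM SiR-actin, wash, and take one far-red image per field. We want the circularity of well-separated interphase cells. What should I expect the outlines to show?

Bleaching would be most people's concern, but each field is exposed only once. What catches my eye is a probe binding the framework whose shape I want, since probes can make living structures behave differently. Live HeLa can develop blebs and aggregates in just 100 nM SiR-actin over six hours, probably through filament stabilisation, which is the reason to use the weaker-binding SiR-XActin for live work.

Blebbing, however, needs a cell that can still contract and remodel its cortex. Mine will be fixed before the dye arrives.

I therefore expect bright outlines showing the shapes at fixation, with no dye-induced blebs. SiR-actin suits fixed cells and survives washing, so I'll stain at 500 nM, wash, and measure circularity as planned.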